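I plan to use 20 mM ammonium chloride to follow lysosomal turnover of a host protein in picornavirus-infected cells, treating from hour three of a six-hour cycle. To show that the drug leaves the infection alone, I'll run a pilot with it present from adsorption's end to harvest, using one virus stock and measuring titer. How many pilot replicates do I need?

**Best answer**

Variation between stocks won't inflate the number, because you're using only one.

However, you are using a long exposure to vouch for a short one. An effect can slacken while its trigger remains, as when fruit flies held in the cold come out of ovarian arrest and make yolk again.

Your pilot is the long chill, and could make the drug look harmless. Your real experiment might then suppress the virus, and you'd credit the resulting protein changes to lysosomal turnover. Extra replicates would only make the wrong comparison more precise.

Normal yield under continuous ammonium chloride doesn't show that infection can do without acidification. With one picornavirus, the same dose first added at three hours, during exponential growth, sharply cuts titer, RNA and new capsids. Why is unsettled, and yours needs testing.

Spend the cultures on starts after adsorption and at two, three, four and five hours, with matched medium changes and one harvest. Measure titer and RNA, then size your replication from the variability at three hours.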